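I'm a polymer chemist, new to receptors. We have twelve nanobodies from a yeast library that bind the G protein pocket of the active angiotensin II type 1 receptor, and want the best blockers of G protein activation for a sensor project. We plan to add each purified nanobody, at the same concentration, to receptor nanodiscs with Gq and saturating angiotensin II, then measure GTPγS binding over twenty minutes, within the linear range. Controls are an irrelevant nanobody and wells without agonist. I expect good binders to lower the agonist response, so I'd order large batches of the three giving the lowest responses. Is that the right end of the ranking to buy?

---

What should a nanobody in that pocket do? Gq must insert the end of its alpha subunit there to exchange nucleotide. A nanobody occupying the same space should compete with it. Less exchange means less bound GTPγS, so better blockers should give lower signals.

Could the nanobodies push the signal up instead? They also stabilise the active receptor, which can tighten agonist binding. With little agonist present, that might complicate the ranking. Here angiotensin II is saturating, so there is almost no occupancy left to gain. An active receptor with its pocket filled still cannot engage Gq.

Do the nanodiscs distort anything? They leave both faces of the receptor exposed, so agonist and nanobody can each reach their sites. Their lipid and scaffold protein are the same in every well. What about tags or storage buffer? These could disturb nucleotide binding, but a similarly prepared irrelevant nanobody should reveal a shared effect. The wells without agonist show the background exchange. Direct inhibition of Gq by one clone is possible, but I have no reason to expect it from nanobodies known to bind the receptor.

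Could the readout hide differences? GTPγS accumulates on the G protein, so a long incubation could let partly blocked samples catch up. Your twenty minutes lie within the linear range, which removes that concern. Several strong blockers might tie near the baseline. That would blur their order, but it would not put poor blockers among them. Equal concentrations make this a fair practical comparison, and the assay measures the very function you want.

I am confident about the direction, though close neighbours may swap places on repetition. Yes, that is the right end. Run the assay as planned and buy the three with the smallest agonist responses above background.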